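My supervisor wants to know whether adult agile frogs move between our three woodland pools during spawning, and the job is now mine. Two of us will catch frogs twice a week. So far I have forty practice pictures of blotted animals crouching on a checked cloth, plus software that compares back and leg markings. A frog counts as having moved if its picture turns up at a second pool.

Every missed match could erase a movement, so I need better pictures than these. Crouching hides leg pattern, the cloth offers irrelevant features, and blotting leaves the small shadows of skin relief that software confuses with pigment.

The main fix is shallow water, which suppresses shadows and shine, combined with a repeatable pose. After a separate rinse, my colleague will briefly hold each frog under clean, amphibian-safe water in a plain tray, back up, gently drawing its legs back by the ankles. The legs stay slightly bent and untwisted, with their markings uncovered. I will shoot straight down through calm water, under an umbrella and without flash, then select body and legs in a common orientation.

On days alone I can photograph frogs loose in the water, but their posture will vary. I should then inspect at least ten candidates and expect to recover roughly nine matches in ten.

The approach is unproven outdoors, so I will check where verified recaptures rank in our full catalogue before interpreting movements.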